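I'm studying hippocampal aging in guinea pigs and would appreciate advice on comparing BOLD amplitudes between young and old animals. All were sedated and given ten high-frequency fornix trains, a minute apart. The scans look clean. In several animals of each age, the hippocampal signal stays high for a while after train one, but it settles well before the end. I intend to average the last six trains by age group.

That slow recovery after train one may mark afterdischarges. In rats, such sessions also have larger late hippocampal responses, so your averages could mix two states.

With ages hidden, classify sessions by first-response recovery time, provided two clusters emerge. Check that the last six trains are stable, average them per animal, and compare young with old within each class. Include class counts and the unsplit result, because age might influence which state occurs. The evidence comes from small rat samples, so verify afterdischarges in your species with field recordings if possible.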